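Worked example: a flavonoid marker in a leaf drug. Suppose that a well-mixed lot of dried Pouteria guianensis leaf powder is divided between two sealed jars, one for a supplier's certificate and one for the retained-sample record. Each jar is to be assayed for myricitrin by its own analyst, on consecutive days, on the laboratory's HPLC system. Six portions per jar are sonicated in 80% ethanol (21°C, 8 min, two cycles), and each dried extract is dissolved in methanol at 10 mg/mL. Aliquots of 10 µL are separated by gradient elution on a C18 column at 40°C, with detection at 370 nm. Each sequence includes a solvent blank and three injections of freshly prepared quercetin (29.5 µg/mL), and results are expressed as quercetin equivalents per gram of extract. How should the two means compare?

Both jars contain the same well-mixed powder, and a day in a sealed jar should not change its myricitrin content. Any difference must therefore come from preparation or measurement.

Instrument drift is one candidate. However, each sequence has its own fresh quercetin standard, so changes in detector response or injection volume affect sample and standard together and largely cancel. Quercetin and myricitrin do absorb differently at 370 nm, but the same column, gradient and wavelength keep that ratio essentially constant. It affects conversion to true myricitrin mass, while leaving the comparison between jars intact.

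Analyst handling cancels less completely, because the standard is not extracted, and an error in preparing it carries into all six results. Weighing and dilution errors are typically around one or two percent, as a rough estimate. Sonication may also vary slightly, but solvent, time and temperature are fixed, and reporting per gram of extract partly offsets differences in overall recovery. Residual solvent would lower the result, although a 10% gap would require about a tenth of one analyst's extract mass to be extra solvent. Nothing described suggests such a difference in drying.

The two means should therefore agree closely, probably within a few percent, with no reason to expect either jar to read higher. A small gap, even one slightly larger than the within-day scatter suggests, would reflect ordinary variation between days and analysts. The certificate and retained-sample record should show essentially the same content in quercetin equivalents per gram of extract.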